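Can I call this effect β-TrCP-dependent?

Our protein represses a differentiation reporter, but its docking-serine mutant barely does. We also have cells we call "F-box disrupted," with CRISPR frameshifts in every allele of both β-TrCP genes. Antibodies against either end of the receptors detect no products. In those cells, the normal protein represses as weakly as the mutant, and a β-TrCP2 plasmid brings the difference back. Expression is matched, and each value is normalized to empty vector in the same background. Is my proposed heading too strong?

The telling detail is that your edited cells make no detectable receptor, including any fragment that could sit on the motif. Your heading is justified.

Trouble arises when "F-box disrupted" means an overexpressed ΔF protein. That fragment covers the very site the serine mutation destroys, so both treatments could exclude an unrelated partner. In your cells, the normal protein's motif remains available to other partners, yet it confers no advantage until receptor returns. The rescue also argues against an off-target edit or a peculiar clone.

Present the data in the usual way. Plot normal and mutant protein side by side in parental, edited and rescued cells, keeping your normalization and showing independent replicates. Include the genotypes and blots, and relabel the line "double knockout" so that nobody mistakes it for a dominant negative.

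Then state that motif-dependent repression requires β-TrCP in these cells. Any weak repression shared with the mutant falls outside that claim. Findings on such requirements are limited and vary between labs, so retest before extending yours to another cell type.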